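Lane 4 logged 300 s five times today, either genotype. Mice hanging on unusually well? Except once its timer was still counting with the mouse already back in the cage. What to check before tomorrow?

Lane 4 is almost certainly missing falls. A timer that keeps counting with the mouse in its cage will run to the 300 s cutoff whatever the genotype.

The likeliest cause is a trip plate stuck with droppings, bedding or dried urine, or a dirty sensor window if yours is optical. Clean and dry it, and compare its movement with a good lane. Next look for a badly seated plate, shifted magnet or misaligned beam, then reseat the connector with the power off. If parts are interchangeable, swap them with lane 3 and see whether the fault follows.

To test it, start a run and mimic a fall with a soft object about the size and weight of your lightest mouse. It should stop the timer ten times out of ten, including landings near the edges. Check the other lanes too. If lane 4 misses any, leave it empty or use a stopwatch until it's repaired. If it passes, watch tomorrow for mice clinging and riding around. Note the time of the first full rotation and count rotations, but keep timing to the fall or cutoff, since holding on can itself differ by genotype.

Mark today's five readings as missing unless video or notes confirm them, and review lane 4's other times, including earlier days, since it may also have stopped late. Use those animals' remaining valid trials, and label any repeats, because extra practice improves scores.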